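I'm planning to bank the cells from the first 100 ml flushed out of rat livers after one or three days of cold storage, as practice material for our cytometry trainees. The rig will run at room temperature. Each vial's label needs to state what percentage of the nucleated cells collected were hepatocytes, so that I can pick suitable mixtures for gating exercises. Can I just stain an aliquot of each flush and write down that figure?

The hepatocyte share of a first flush describes what came out early, and it need not follow how damaged the liver is. In rat livers perfused at 21 °C, it is around eightfold lower after three days of cold storage than after one. That matters when someone ranks injury by it, and then the right sample is the perfusate from a three-hour recirculation.

My labels, though, only describe the cells I collected. Whether a low figure comes from lysis, late detachment or dilution by other cells, it is still the composition of that flush. Recirculated perfusate would tell me about a different mixture from the one going into the vials.

So I'll mix each collection gently, take an aliquot before the cells settle, and count whole, nucleated ASGR1-positive cells without leukocyte or endothelial markers. Dividing by all nucleated cells gives the percentage. I'll note the cell concentration too, and look mainly to the one-day livers for hepatocyte-rich mixtures. I'm staining the flush as planned and labeling each vial with its composition at collection.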